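Detection depends on a particular molecular feature, so forms without that feature go unreported.

In bacterial RNA mapping, a common sequencing method captures only ends bearing a single phosphate. Cuts that leave a hydroxyl end are invisible. In Bacillus subtilis lacking RNase J1, they surface two nucleotides away, after an unidentified activity trims them, and so are misplaced.

In cell biology, the protein antithrombin is used to detect 3-O-sulfate groups on the sugar chain heparan sulfate. It binds only some arrangements of them, so a knockout can erase binding while most of the groups remain. Both methods mistake a subset for the whole.

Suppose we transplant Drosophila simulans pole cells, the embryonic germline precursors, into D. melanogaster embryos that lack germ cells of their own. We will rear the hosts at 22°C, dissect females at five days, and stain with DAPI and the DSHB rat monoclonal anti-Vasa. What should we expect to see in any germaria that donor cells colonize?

Again, a selective detector meets an unfamiliar form, which risks being scored as nothing.

| Part | RNA | Sugar chain | Ovary |
|---|---|---|---|
| Detector | End capture | Antithrombin | Monoclonal |
| Seen | Monophosphate end | Certain motifs | Melanogaster Vasa |
| Missed | Hydroxyl end | Other motifs | Simulans Vasa |

Expect colonized germaria to be dark for Vasa, so that successful transplants resemble failures. Unlike the RNA case, expect no displaced signal to offer a clue.

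This prediction rests on a known property of the monoclonal: it recognizes melanogaster Vasa but not simulans Vasa. It can mislead even in F1 hybrids of these species, where only the simulans protein is detectable from the germarium through stage 3. Donor cells have no melanogaster allele at all. Score colonization with an antibody verified on germaria of both species, include untransplanted hosts as negative controls, and confirm empty germaria by the absence of spectrosomes and fusomes after alpha-spectrin staining.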